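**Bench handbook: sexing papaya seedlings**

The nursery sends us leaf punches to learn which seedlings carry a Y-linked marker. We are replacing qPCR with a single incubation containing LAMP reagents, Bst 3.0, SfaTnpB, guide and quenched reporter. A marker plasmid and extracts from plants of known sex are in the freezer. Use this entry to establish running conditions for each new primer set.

Fluorescence arises when amplified marker switches on the nuclease, which then cleaves reporters repeatedly. A little product suffices, so protecting cleavage takes priority over yield.

1. **Screen the whole mix at 42–54 °C, every 2 °C.** Use 1,000 copies and matched blanks. Standard LAMP heat can silence the assay even where SfaTnpB alone remains active.
2. **Score reporter signal minus blank.** Gels and DNA dyes favour overheated reactions, and good conditions may show no bands.
3. **Challenge cleavage with primers, polymerase and both.** Use equal heat-inactivated amplicon throughout, plus an addition-free control, to isolate inhibition. Lower any component that inhibits.
4. **Rescreen the cooler settings down to a few copies per microlitre.** Changing the mix can move the optimum. Select for consistent detection at a fixed time with negative blanks, and look beyond any winning extreme.
5. **Check known plants, including females, against qPCR.** Priming may be less selective when cool.

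Plan on roughly 48 °C for 40 minutes. That figure has narrow support, so complete step 4 every time.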